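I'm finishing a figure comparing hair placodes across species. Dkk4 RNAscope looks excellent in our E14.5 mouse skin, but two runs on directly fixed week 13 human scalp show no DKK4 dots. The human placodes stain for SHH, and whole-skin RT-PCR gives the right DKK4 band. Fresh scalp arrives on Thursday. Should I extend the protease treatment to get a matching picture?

Calling this a staining failure would probably discard a real species difference. Native human fetal placodes show essentially no DKK4 in situ, and PCR can amplify mere traces. SHH already confirms placodes and preserved RNA.

Because evidence is limited, test your probe on Thursday. Incubate scalp on filters (37°C, about 20 hours) in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Include vehicle explants, expecting faint signal. If stimulation gives clear staining, report native DKK4 as below detection. Otherwise, check the probe and stimulation.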